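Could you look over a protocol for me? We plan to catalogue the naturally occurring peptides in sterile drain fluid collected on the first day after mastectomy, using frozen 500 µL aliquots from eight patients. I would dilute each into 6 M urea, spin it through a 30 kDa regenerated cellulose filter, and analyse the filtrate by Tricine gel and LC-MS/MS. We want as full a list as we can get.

Add RapiGest before you filter. Acute wound fluid in urea alone gives only a few gel bands and fewer identified peptides and proteins, so your catalogue would come up short.

Combine 100 µL of drain fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, including RapiGest at 0.05% of the final mixture. Don't economise on fluid, because 25 or 50 µL yields fewer identifications. After 30 minutes at room temperature, spin through a rinsed filter at 14,000 g for 30 minutes. Wash with 100 µL of extraction buffer and pool the filtrates.

Silver-stain one portion on a 10–20% Tricine gel. Acidify another, desalt it on StageTips and inject it undigested. You can expect a few thousand peptides, although it is unproven that all of them predate the preparation.

Duplicates may share only about three-fifths of their identifications, so prepare two per patient. If any aliquot goes through in plain urea and looks sparse, extract that patient's fluid again with RapiGest before judging its content.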